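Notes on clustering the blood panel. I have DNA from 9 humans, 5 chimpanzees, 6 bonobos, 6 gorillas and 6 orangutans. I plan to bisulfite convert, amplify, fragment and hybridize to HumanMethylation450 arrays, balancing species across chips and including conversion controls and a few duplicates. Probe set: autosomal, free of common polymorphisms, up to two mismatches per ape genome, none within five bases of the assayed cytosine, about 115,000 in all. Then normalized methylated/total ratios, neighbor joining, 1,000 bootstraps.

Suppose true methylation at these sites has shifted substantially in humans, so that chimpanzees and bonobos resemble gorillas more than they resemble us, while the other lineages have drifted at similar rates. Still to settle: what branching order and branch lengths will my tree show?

The array was developed on human DNA and assumes that probes match their targets. Ape DNA only partly complies, so residual mismatches could masquerade as methylation differences. However, mismatches away from the assayed cytosine generally weaken methylated and unmethylated signals together, largely cancelling in the ratio. To conceal a substantial human shift, the remaining error would have to rival it across 115,000 filtered sites. Modest lengthening of ape branches, especially the orangutan's, is more likely.

A second concern is that greater similarity might pull chimpanzees and bonobos towards gorillas. That would happen with UPGMA, which assumes equal rates. Neighbor joining instead requires approximately additive distances and corrects for each sample's average distance from the others. A human-specific shift adds roughly the same amount to every human-to-ape distance, so it is assigned to the human branch without changing the order.

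The tree should therefore show individuals clustered by species in the accepted order. Rooted on orangutans, chimpanzees join bonobos, humans join that pair, and gorillas lie outside them, probably with strong bootstrap support. The human branch will be conspicuously long and the internal branch uniting humans with chimpanzees and bonobos short, leaving the chimpanzee-to-gorilla path shorter than the chimpanzee-to-human path.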